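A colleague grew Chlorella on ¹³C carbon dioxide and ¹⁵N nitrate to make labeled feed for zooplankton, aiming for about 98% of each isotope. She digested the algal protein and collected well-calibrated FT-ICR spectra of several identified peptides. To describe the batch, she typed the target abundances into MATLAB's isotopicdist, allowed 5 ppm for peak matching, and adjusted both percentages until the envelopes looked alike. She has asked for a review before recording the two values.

The simulated masses need checking before either value is recorded. With only its abundances edited, isotopicdist can misplace highly enriched peptide peaks by more than 5 ppm, and intact protein peaks by more than 15 ppm. Her calculation may therefore be much less accurate than her spectra. The evidence for these sizes is thin and the cause unconfirmed, so she should test her own output instead of subtracting an offset.

Her tolerance also hides the information she needs. Carbon and nitrogen enrichment can compensate for each other in envelope shape, and their isotope shifts differ by only 6.3 mDa. At 2–5 ppm, many wrong pairs fit well. I recommend repeating the analysis as follows.

1. Generate the patterns with a direct centroid calculator, such as emass or js-emass.

2. Take each peptide's unlabeled monoisotopic mass and add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. A simulation at 100% must agree well within 1 ppm. At 98%, confirm that the simulated mean equals the sum of the abundance-weighted atomic masses.

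3. Compare the validated positions with the measured peaks. If the data cannot support 1 ppm matching, measure one enrichment separately and fit only the other.

4. Search a grid of both abundances, finishing with steps of 0.1 percentage point. Scale both patterns to a maximum of 100, match within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²].

5. Plot the scores and look for a compact well below about 10, away from the grid boundary. Favor large, intense peptides, since small ones constrain nitrogen poorly and weak ones can converge falsely.

This fit assumes uniformly labeled algae. If the envelopes are wider than every simulation or have excess low-mass tails, she should suspect mixed enrichment and record a range.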